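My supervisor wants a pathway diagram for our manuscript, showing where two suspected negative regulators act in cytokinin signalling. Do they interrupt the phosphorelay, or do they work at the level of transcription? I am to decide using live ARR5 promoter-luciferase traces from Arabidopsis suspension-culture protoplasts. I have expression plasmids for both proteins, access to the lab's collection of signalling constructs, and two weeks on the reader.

Placing either protein means finding something that escapes its inhibition, so I first need inhibition I can measure. With hardly any induction, everything would look like escape and my diagram could be wrong.

That rules out resting the cells overnight, which lifts basal luciferase and conceals most of the response. I'll add luciferin and start recording six hours after transfection, give 1 µM zeatin or mock an hour later, and follow the light for ten more hours. The reporter by itself will still respond poorly, so I'll include 1 µg ARR2 plasmid per 200,000 protoplasts.

For each condition, S will be the post-treatment area under the zeatin curve minus the mock area. Inhibition is then 1 − S(ARR2 plus candidate)/S(ARR2).

Once that is convincing, I'll substitute constitutively active ARR2 D80E and compare its output with and without each protein. Escape would suggest action on the upstream relay, while continued repression would suggest action at or after ARR2. The assay is less proven for weak effects, so I'll titrate ARR22 to check its sensitivity.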